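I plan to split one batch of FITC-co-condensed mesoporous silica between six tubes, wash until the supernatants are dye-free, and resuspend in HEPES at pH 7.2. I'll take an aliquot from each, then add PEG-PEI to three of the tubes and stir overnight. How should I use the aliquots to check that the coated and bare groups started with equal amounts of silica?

Free dye is the usual concern, but your washing endpoint deals with it. What catches my eye is a labelled material divided into treated and untreated groups, because a treatment can alter the reporter independently of what you want to measure. The import blocker importazole, for instance, can lower a tagged protein's overall abundance, possibly through reduced expression, and so overstate its exclusion from the nucleus.

PEG-PEI can make silica like yours about 5 to 20 times dimmer, although its charge suggests brightening. To do that, it has to be on the particles being read. Your aliquots come out before any polymer goes in, so all six contain the same bare material.

Ordinary fluorescence will do. Disperse the aliquots, dilute them equally in HEPES, read at one gain, and compare the blank-subtracted values directly.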